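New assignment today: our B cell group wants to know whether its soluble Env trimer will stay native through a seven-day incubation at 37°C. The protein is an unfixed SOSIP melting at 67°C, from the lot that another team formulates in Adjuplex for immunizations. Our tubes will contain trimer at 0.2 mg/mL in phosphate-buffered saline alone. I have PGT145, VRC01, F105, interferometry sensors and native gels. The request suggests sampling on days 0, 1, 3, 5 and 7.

These data arise when an antibody on a sensor captures protein from each aged sample, so the response tracks how much material still presents that epitope. How closely I need to space the samples depends on how fast that material disappears, which depends heavily on what shares the tube.

With carbomer-lecithin present, an unfixed trimer this stable can lose apex and CD4-binding-site recognition altogether within three days, and I would need samples within hours. But our tubes hold only saline and protein. What the other team mixes with its share of the lot has no bearing on ours. I expect roughly nine-tenths of the binding to survive the week, and the suggested schedule suits that.

1. I will prepare sealed aliquots from one stock and keep untreated material as the starting reference, so evaporation and repeated opening do not distort the series.
2. I will hold them at 37°C and sample in duplicate on days 0, 1, 3, 5 and 7.
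3. I will choose a dilution within the linear range and use it throughout, subtracting a buffer blank.
4. I will measure PGT145 for the quaternary apex and VRC01 for a site shared by monomer and trimer. For each, retention is 100 × response at time t / untreated starting response.
5. I will report F105 as a direct response, since it should start near zero and a percentage would mean little.
6. I will run a native gel on each sample to confirm that the trimer band persists.

I see no reason to add hourly points or to cross-link, which could cost some apex binding. My expectation comes from a small number of trimers, so I will report the measured values and label them as applying to saline at 37°C. I can set up the tubes this afternoon.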